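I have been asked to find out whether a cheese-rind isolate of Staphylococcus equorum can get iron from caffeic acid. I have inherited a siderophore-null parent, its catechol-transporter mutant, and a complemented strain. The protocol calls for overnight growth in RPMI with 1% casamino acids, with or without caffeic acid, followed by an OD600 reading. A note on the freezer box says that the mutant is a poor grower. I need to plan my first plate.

The casamino acids catch my eye. They can contain catechol-like compounds that deliver iron through the very transporter I am studying. My wells without caffeic acid may already feed the parent, hiding any benefit, and my "poor grower" may simply be starved of iron.

So the first plate should test the medium. I will grow washed parent and mutant without caffeic acid, in RPMI with and without casamino acids, each with and without 20 µM FeCl₃. If the supplement favors the parent and iron closes the gap, I will suspect a hidden carrier and confirm with the complemented strain. If the gap survives iron, I should look for another defect. Nobody knows how common this activity is across suppliers, so I must check our bottle.

I would rather screen in plain RPMI, adding purified amino acids and rechecking only if yield is inadequate even with iron. Both strains must grow poorly unaided and well with iron, and a known catechol must rescue only the parent. Then I can subtract each strain's blank-corrected OD without caffeic acid from its OD with it, looking for a gain that shrinks in the mutant and returns with complementation.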